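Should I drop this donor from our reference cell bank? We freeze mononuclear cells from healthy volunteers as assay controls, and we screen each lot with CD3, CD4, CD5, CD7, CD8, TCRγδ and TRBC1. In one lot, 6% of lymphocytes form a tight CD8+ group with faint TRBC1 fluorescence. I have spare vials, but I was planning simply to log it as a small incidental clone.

Most people would circle that group and take its tightness as proof, but a gate drawn on faint staining guarantees uniformly faint cells. Staining for TRBC1 alone often creates such groups in benign material. Log the lot as indeterminate for clonality and thaw another vial. Stain TRBC1 and TRBC2 together, remove γδ cells, and select the population using your other markers. With at least 200 events, divide the TRBC2-positive count by the TRBC1-positive count. Record a clone only if that falls outside 0.18 to 5.7, or an independent clonality assay demonstrates one.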